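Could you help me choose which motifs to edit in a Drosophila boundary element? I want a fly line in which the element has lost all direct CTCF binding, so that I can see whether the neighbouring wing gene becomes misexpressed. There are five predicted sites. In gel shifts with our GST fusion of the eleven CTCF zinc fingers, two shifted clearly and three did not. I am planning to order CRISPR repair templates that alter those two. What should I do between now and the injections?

A pattern like yours can arise in two ways. The three unshifted sequences may really be unable to bind CTCF, or they may be sites that the whole protein binds and its isolated fingers miss. Fly CTCF can behave that way, although how often, and whether folding or missing residues are responsible, is unsettled. If you leave a real site intact, normal wing expression could wrongly persuade you that CTCF is dispensable. Hold the order until you have retested all five with full-length protein.

1. Put the whole open reading frame behind GST and express it in E. coli, which can make enough active material. Look for intact fusion, calculated at about 120 kDa. If it is degraded, lower the induction temperature first.

2. Label a 150–250 bp probe for each site. Add a known CTCF site, an unrelated fragment and a GST-only reaction to the set.

3. Titrate the fusion, starting with 0.2 µg. Allow 15 minutes at room temperature in PBS (pH 7.4) plus 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC). If you run your old construct alongside, use equal picomoles, which are nanograms divided by kDa.

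4. Run a 3.5% native polyacrylamide gel in TAE at 12 V/cm and 4°C for three hours.

5. Drop a site from your list only if it never shifts over a full-length titration that shifts the known site. With clean controls, any newly shifted site joins the list, whatever the fingers showed.

6. Put your intended substitutions into the probes and confirm that they abolish binding by full-length CTCF. Then order templates covering every bound site.

7. Do chromatin immunoprecipitation on unedited and edited flies. Even a strong site in vitro may be empty in cells, and you need to show that CTCF was present and has gone before interpreting the wing gene's expression.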